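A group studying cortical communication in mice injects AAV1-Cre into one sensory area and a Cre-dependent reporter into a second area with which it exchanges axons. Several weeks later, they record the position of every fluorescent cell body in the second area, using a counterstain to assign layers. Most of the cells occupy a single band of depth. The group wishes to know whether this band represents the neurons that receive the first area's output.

First find two zones in which incoming boutons and returning projection neurons are distributed differently. Map the former by axonal labeling and the latter with FluoroGold at the source site in separate mice. AAV1 travels both ways, and projection strength alone cannot reveal which route dominates. If the maps match, this comparison cannot either.

Choose equal areas within the reporter's spread, calling the bouton-rich zone A and the bouton-poor zone B. For each animal, calculate A/(A + B) from soma counts. Call this fraction v for virus and t for tracer.

Suppose R of the N virally labeled cells arose retrogradely. If they are distributed like tracer cells, R(1 − t) lie in B. But B contains only N(1 − v) labeled cells altogether, including true recipients. Therefore R(1 − t) ≤ N(1 − v), giving

R/N ≤ (1 − v)/(1 − t).

When v approaches t, every cell could be retrograde. A strong shift toward the boutons lowers this rough ceiling and supports calling the cells putative recipients.

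The derivation also requires equal reporter performance in both zones, so check B with a constitutive reporter in the same capsid. Findings vary among laboratories, and each pathway needs its own test.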